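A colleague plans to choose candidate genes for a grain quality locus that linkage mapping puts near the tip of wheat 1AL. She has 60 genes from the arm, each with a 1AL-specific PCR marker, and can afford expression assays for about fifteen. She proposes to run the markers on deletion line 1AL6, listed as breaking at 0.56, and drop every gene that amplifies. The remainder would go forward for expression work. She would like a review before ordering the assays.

Use 1AL3 as the filter in place of 1AL6. The proposed screen could discard the causal gene, because 1AL6 still carries some markers from the distal 0.61–1.00 bin. A band in that line doesn't show that a gene is proximal, and no later expression assay will recover a gene dropped at this stage.

She should run the 60 markers on 1AL3 (0.61) and 1AL1 (0.17), with euploid wheat, a line lacking 1AL and a DNA quality control. Genes absent from both deletion lines are distal and stay on the list. Those present only in 1AL3 belong to 0.17–0.61, and those present in both lie between the centromere and 0.17.

Before cutting the list, she should test about ten mapped markers, mostly distal, on all three stocks to see whether losses nest in breakpoint order. Including the markers that flank her locus will also confirm its bin.

If 1AL3 is delayed, genes that amplify in 1AL6 must remain candidates, with their bin unresolved. She should order the assays once the distal set is defined, choosing her fifteen from that set.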